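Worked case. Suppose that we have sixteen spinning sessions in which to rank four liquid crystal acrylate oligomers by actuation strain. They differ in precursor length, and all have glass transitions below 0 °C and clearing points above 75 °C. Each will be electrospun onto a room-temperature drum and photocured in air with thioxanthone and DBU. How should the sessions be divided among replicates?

Every sample here must be fixed chemically before its structure relaxes. When fixing lags, the measurement reflects that delay as well as the material's potential, and replication merely repeats the bias.

In this series, late acrylate gelation would let fibers merge and mesogens disorder. Four runs apiece could give precise but low strains, and a good precursor might be rejected.

Settle collection first. Raising the drum to about 50 °C can improve both fiber definition and alignment in this chemistry, probably because crosslinking accelerates more than relaxation. As support is limited, spend four sessions on two heated and unheated pairs with one mid-length precursor, using an infrared lamp and a chamber near 26 °C. Wash in dichloromethane, then compare by electron and polarized microscopy. Use the remaining twelve sessions for three replicates per oligomer, collecting warm unless the pairs indicate otherwise.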